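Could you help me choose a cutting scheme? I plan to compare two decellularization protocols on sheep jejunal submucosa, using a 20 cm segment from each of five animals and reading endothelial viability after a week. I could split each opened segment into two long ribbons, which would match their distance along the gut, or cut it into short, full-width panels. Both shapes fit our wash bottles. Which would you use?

Ask what each scheme allows to differ between the groups. Ribbons match position along the gut but take separate parts of its circumference. Whenever groups draw on different parts of an uneven object, the contrast between those parts is added to the effect under study. On strips that separate plasma from blood, for instance, a piece cut beside the red cells yields more protein than one cut farther along, although the blood is the same.

With ribbons, whichever protocol received the more hospitable side would gain an unearned advantage, and you might adopt the worse one. Pig jejunal submucosa has just such sides, one smooth and one wrinkled. Endothelial viability after a week runs some 40 points higher on the smooth part, even though both pass DNA testing and look alike in sections. Nobody knows why, and sheep would need their own check.

I would take the full-width panels and assign neighbouring ones to the protocols at random. Photograph them once the serosa is off, and mark any smooth and wrinkled areas. After processing, sample those areas separately, or sample the two sides if the surface looks uniform. Comparing areas under one protocol should show whether sheep share the effect. Calculate the protocol difference within each area for each sheep, and pool areas only if those differences agree.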